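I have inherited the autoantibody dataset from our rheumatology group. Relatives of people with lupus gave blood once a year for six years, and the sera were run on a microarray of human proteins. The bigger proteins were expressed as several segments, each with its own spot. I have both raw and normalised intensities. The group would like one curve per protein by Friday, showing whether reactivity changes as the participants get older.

One segment of a protein can be as bright as it will ever get while antibodies to the rest are only beginning to appear. It may have plateaued in the person, or it may have saturated the assay. If I take the top spot, I could draw six years of apparent stability over a developing response. I had thought of checking whether the top spot changes identity, but a segment stuck at the ceiling would pass that test perfectly.

What I really need to know is whether the segments travel together. I'll work with normalised logs and get a Pearson correlation over the annual samples for each segment pair, within each person and protein. Six points make a shaky correlation, so I'll average over pairs and people. Proteins near background give me a yardstick, and any strongly reactive protein that does no better gets flagged.

Then I'll draw the segments against age and look at the raw values for clipping. A flag alone doesn't settle anything. If one unsaturated segment responds and the others are silent, the maximum is fine, and averaging five segments would leave a fifth of the change. If they run in parallel, either score will do.

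If the leader is high and flat while others move, I'll use the sum of all the segments' log signals divided by their number, with the same segments every year. Single spots stay as they are. I won't drop the leader, because it could be the person's strongest real autoantibody response. I'll ask whether we can run unrelated human monoclonals, since a blank spot would argue against nonspecific capture.

Finally, I'll overlay the mean, the maximum and the segment curves. The mean only softens the problem, so where it still looks level I'll also show the leader and the rest separately. The evidence behind this concern is slim and comes from bacterial antigens, so I need to see it in our plots before claiming it.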